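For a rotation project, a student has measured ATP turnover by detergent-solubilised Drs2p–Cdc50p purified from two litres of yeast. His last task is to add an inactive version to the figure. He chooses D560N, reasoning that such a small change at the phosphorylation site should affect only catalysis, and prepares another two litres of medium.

**1. What is he likely to recover?**

He will probably get very little complex, because D560N greatly reduces expression of both Drs2p and Cdc50p.

**2. Would a low rate still prove his point?**

It would not. Any contaminating ATPase that accompanies the complex would be depleted as well.

**3. What should he do instead?**

He should use E342Q, which is blocked in dephosphorylation but purifies as abundantly as wild type. Before scaling up, he should check both subunits in mutant and wild-type pilot eluates representing equal culture volumes.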